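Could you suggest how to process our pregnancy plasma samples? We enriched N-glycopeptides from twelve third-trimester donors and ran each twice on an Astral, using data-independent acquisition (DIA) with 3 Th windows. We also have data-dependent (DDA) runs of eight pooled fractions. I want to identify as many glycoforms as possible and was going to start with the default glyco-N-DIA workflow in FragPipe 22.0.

Building a DDA library is customary, but that workflow exports only glycans carrying UniMod identifiers, so nearly half your identifications could disappear. Further fractions or a bigger glycan database cannot bypass this.

Instead, search your DIA files directly in Byonic, deriving precursor mass and charge from MS1. Use two precursors per scan, 10 ppm precursor and 20 ppm fragment tolerances, and a 1% false discovery rate per run. Keep repeated hits and verify important glycans by their Y ions. DIA-Umpire finds roughly a quarter as many, and MSFragger handling DIA as DDA finds hardly any.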